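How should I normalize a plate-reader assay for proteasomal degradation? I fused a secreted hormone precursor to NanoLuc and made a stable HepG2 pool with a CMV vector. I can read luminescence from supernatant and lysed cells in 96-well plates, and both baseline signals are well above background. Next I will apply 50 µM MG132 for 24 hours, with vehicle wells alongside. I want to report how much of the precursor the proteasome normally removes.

Most people would divide luminescence by a viability signal and call the increase rescued protein. That corrects for cell number but misses changes in transcript per cell. A constitutive promoter can leave you with much less mRNA after a day of high-dose MG132, and both supernatant and lysate signals can drop severalfold. Secreted proteins are especially vulnerable because blocking degradation saves little when most molecules leave anyway.

Reserve parallel wells for transgene RT-qPCR in each condition. Use DNase, controls without reverse transcriptase and stable reference genes, and set 2^(−ΔΔCt) beside your luminescence ratio. If both are below one, you have neither shown nor excluded degradation.

Next, titrate 1–10 µM across 2–8 hours and pick the gentlest setting that increases polyubiquitin without reducing viability or mRNA. Check the insoluble fraction by blot. To estimate turnover, run a short chase that accounts for secreted protein, and confirm any slowing with epoxomicin.

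The evidence for this effect is slim and its cause is unresolved. Some systems show higher CMV expression with MG132, so test your own pool.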